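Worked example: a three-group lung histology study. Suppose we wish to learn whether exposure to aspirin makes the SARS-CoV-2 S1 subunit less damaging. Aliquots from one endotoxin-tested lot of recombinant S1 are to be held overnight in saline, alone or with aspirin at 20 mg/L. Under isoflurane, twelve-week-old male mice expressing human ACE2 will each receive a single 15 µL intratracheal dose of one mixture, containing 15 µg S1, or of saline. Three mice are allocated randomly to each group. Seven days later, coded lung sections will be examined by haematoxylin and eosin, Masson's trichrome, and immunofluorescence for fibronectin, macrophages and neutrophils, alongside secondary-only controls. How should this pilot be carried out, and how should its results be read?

Start by following the aspirin, since it enters the mouse with the protein and might suppress inflammation directly. At 20 mg/L, 15 µL contains 0.3 µg, or roughly 0.01 mg/kg, about a thousandfold or more below anti-inflammatory doses. The droplet starts at about 110 µM, so brief local cyclooxygenase inhibition is possible. However, some aspirin hydrolyses overnight, the rest is quickly diluted and absorbed, and lung cells replace the enzyme. That is very unlikely to explain protection at seven days, so the pilot needs no removal step or extra group.

Now follow the S1. At 1 mg/mL it is roughly 10 to 13 µM, giving about ten aspirin molecules per protein, so any acetylation will probably be partial. Could protein be left behind and mimic protection? Adsorption to the tube should be minor at this concentration and similar in both aliquots. Aspirin can acidify plain saline and so encourage aggregation, but the protein and any residual formulation buffer should blunt so little acid. Checking pH and clarity is enough.

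Run the pilot as planned, holding both aliquots in identical tubes at the same temperature and matching any aspirin solvent. Intermix the groups during dosing, and note any reflux. Because a small instillate lands patchily, inflate and fix the lungs uniformly and sample the same levels across lobes. Score injury, collagen, fibronectin and cell counts with fixed imaging settings, using the secondary-only sections for background and reporting one value per mouse for each measure.

First confirm that S1 alone causes more damage than saline, bearing in mind that neutrophils may have subsided by day seven. If the aspirin mixture then gives consistently lower scores, read that as preliminary evidence that pretreatment makes S1 less damaging. Attributing it to acetylation would need direct analysis of the protein, and it would not show that taking aspirin protects lungs. Similar scores in the two S1 groups would argue only against a large effect.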